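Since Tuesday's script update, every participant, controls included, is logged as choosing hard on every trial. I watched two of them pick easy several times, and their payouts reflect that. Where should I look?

Look at the line that writes the choice to the data file, and compare it with the version from before Tuesday. The payouts are right, so the task is reading the keys correctly and the choice is being lost on its way to the log.

My best bet is that the logger now reads the wrong variable. A rename can leave it saving a default of hard that never gets updated, or the row may now be filled in before the response arrives. Point it at the variable the payout code uses, and write the row after the choice but before any reset. Next likeliest is a faulty conversion. Treating the choice as true or false makes both "easy" and "hard" true in Python or JavaScript, and the same goes for codes 1 and 2. Comparing a number with text can likewise send every trial to an else branch labelled hard. An explicit mapping that throws an error on unexpected values fixes both.

To tell these apart, first open a raw file from one of the two people you watched. If the easy choices are there, the fault is in your export or analysis script, perhaps a shifted column. Otherwise, run four trials alternating easy and hard, printing the payout's choice variable and the logger's input just before the write. If the logger's input never changes, trace where it is assigned. If it changes but the file doesn't, check the conversion and column order. Should that not settle it before the next participant, roll back to the old script.

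The affected sessions are probably recoverable. Back up the files, then rebuild choices in a new column from raw key codes, required effort or winnings per trial. Take care with unpaid trials, since zero winnings won't identify the choice, and session totals alone usually won't be enough. Test the reconstruction on a session from before Tuesday, where you know the answers.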